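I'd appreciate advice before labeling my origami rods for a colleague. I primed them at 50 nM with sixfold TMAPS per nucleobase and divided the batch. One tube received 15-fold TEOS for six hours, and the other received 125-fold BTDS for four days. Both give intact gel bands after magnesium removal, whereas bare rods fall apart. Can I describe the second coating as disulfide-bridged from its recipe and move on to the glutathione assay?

Yes, you can. A recipe becomes misleading when TEOS and BTDS share a reaction, where even a minority of TEOS can produce a shell that resists reduction, probably by depositing first. Your precursors went into separate tubes. Nothing competed with BTDS, so that coating is BTDS-derived silica over the TMAPS primer. Your gel also shows that the dose and time were sufficient for protection, so use the batch as it is.

Incubate aliquots of both preparations for three hours with and without freshly made 10 mM glutathione. Wash them, leave them in magnesium-free Tris-acetate-EDTA for at least three hours, and run a gel with bare rods challenged in the same buffer.

Read the bands in the normal way. Loss of the BTDS band only after reduction, with both TEOS samples intact, shows that glutathione removes protection, although some silica may remain attached. Results with these coatings vary between labs, so confirm that pattern before adding "degradable" to the label.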